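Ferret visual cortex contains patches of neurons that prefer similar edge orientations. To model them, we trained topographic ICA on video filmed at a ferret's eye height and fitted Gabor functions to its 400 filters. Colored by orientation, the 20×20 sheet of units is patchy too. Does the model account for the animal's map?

Ferret cortex maps visual position smoothly, so cortical patches imply orientation patches in visual space. Topographic ICA arranges units by energy correlations, preserving position only locally. Distant clusters can therefore cover one image location with orthogonal orientations, making a patchy sheet salt-and-pepper in visual space.

It follows that clustering must be tested there. Plot each well-fitted unit at its Gabor center, colored by orientation, without smoothing. Compare orientation differences between nearest neighbors with those obtained after repeatedly shuffling orientations among the centers. Claim domains only if neighbors are more alike than chance allows.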